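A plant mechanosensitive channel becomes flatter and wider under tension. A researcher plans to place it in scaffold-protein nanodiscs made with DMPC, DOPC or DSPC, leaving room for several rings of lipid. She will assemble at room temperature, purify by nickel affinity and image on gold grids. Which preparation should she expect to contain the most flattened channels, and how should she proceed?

Model answer: Any prediction from chain length assumes that a nanoscale patch behaves like a continuous sheet. A patch with a fixed perimeter cannot freely adjust its area, so its thickness and stress may depart from textbook values.

Here the scaffold supplies the perimeter. Textbook thickness favors DMPC, but imaging that sample alone could miss the desired state. For E. coli MscL in discs, the prediction fails: DMPC and DOPC give closed channels, while thicker DSPC gives flattened ones, possibly through tension among too few lipids.

DSPC is thus a good first candidate, although one bacterial channel cannot establish the outcome for a plant protein. She should keep assembly well below its 55 °C melting point and remove detergent overnight at 4 °C. She should then spin-label a tolerant site on a moving helix, compare all three ensembles by DEER, and image whichever reproducibly differs most from the simulated closed state.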